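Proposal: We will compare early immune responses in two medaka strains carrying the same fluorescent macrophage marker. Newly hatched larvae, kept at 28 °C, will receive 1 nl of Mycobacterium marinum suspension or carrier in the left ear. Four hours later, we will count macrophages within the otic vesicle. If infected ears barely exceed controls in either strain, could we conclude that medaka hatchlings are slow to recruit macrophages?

Review: Your score requires a cell to do two things: travel to an organ and cross its wall. Wherever the second step is difficult, responding cells can collect just outside, and a vigorous response is recorded as a weak one.

Here the wall is that of the otic vesicle, and there is reason to question it. In zebrafish, interior counts work at 3 days post fertilization, but at 4 days macrophages enter less readily and gather around the infected ear. The evidence is qualitative and the cause unknown, so I cannot translate those ages to medaka. If your hatchlings behave like the older zebrafish, however, you would be calling macrophages slow when they had arrived on time.

Before drawing that conclusion, film a few larvae of each strain from one to five hours after injection, keeping the neighbouring tissue in view. If cells collect outside, count the vesicle plus a surrounding band, ending the band where macrophage density in infected larvae falls to that of controls. Fix this width before comparing strains. If you want an interior count alone, first find a stage at which the films show ready entry.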